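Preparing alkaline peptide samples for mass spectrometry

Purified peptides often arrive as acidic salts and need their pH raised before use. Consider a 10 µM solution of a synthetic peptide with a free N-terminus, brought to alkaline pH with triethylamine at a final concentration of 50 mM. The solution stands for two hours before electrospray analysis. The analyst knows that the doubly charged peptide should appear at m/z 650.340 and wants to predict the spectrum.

Predicting one species assumes that the base is pure. Although a tertiary amine cannot itself form a Schiff base, it can carry the corresponding aldehyde, even when newly purchased or distilled. That aldehyde condenses with peptide N-termini, adding 12.000 Da with trimethylamine, 26.016 Da with triethylamine or 40.031 Da with tripropylamine.

Divide the shift by the charge to locate the adduct. Here, look at both m/z 650.340 and 663.348, and include C₂H₂ as a variable N-terminal modification. Confirm it by accurate mass and by fragmentation, which should show shifted b ions and unchanged y ions.

For prevention, add n-propylamine to the triethylamine solution at 7–9 mol% of the triethylamine. Allow 20 minutes at room temperature for it to capture the aldehyde before the solution meets the peptide. If amine-reactive labeling follows, consider a different base, because n-propylamine competes for the label.

Yields at millimolar amine concentrations are not established and may be small. Measure them by comparing peptide alone, with untreated base and with pretreated base. Only the untreated base should give the adduct.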